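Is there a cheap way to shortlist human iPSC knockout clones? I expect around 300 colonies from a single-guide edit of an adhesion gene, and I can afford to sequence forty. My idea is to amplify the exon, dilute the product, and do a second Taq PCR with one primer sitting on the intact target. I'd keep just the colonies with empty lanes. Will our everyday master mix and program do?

They may lose you good clones. Everyday mixes typically supply 1.5 mM MgCl₂, at which alleles missing or gaining a few bases can still amplify, making a double knockout look unedited.

Spend one plate on setup. You need exon amplicons from parental cells, from a sequenced clone carrying only a one-base indel near the cut, and from that clone with 1% parental DNA added.

Try them over a range of annealing temperatures in your mix. Include four degrees above Tm, which is often best in qPCR on human targets. Try reduced magnesium too, since 0.8–1.0 mM eliminates most nearby indel signals at mouse loci and reports from different labs are mixed. Build those reactions from magnesium-free buffer, leave the dNTPs alone, and cover 0.75–0.9 mM in 0.05 mM steps, plus 1.0, 1.2 and 1.5.

The winner is whatever reproducibly gives no band from the pure mutant and a clear one from the 1% sample. Run your colonies that way beside the controls, and spend your forty sequencing slots on those positive in round one but empty in round two.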